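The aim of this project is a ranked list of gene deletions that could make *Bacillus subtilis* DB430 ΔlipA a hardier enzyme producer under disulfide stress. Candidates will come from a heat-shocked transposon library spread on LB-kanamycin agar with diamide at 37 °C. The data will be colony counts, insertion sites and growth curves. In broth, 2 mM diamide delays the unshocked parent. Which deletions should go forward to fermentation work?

The ranking depends on first recovering candidates, so the plate dose is the most consequential choice in this plan. We will not carry over 2 mM from broth. On this agar the heat-shocked library yields no colonies within 40 hours even at 400 µM, and empty plates would tell us nothing about which genes matter.

1. We will titrate diamide on fresh selection agar, using the real library, heat shock, kanamycin concentration and inoculum. The series will be 0, 100, 200 and 400 µM, read at 16, 24 and 40 hours.
2. We will adopt the dose that gives sparse, discrete colonies. We expect 200 µM, since half that admits poorly tolerant satellites after about 16 hours. A jump from overgrown to empty will call for intermediate doses, and an empty control will call for restoring viability before continuing.
3. We will run the full screen at the adopted dose and report its size as kanamycin-resistant colony-forming units per mL × mL per plate × number of plates, taking the titre from diamide-free plates.
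4. We will retest every picked colony, because most will be no better than the parent in broth. Each well will receive 10 µL of overnight culture and 200 µL of LB with 2 mM diamide, and will be followed for 30 hours alongside three parental wells.
5. We will shortlist clones that reach OD600 0.5 more than one standard deviation sooner than the parental mean, and map their insertions.
6. We will rebuild the shortlisted hits as clean deletions to exclude secondary mutations.
7. We will compare these deletions with the parent under the exposure expected in production, because the best mutant changes with the dosing conditions.

Deletions that lose their advantage will be dropped. The rest will be ranked by their performance in step 7, and the leaders will go to fermentation.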